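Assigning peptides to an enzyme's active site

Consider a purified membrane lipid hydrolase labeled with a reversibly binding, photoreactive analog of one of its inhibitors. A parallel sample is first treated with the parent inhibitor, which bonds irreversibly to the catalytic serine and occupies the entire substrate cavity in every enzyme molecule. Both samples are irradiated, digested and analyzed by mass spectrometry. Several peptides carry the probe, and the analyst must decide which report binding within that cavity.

Ordinary competition answers this question. For each peptide, divide labeled peak area by labeled plus unlabeled area, and retain those whose labeling reproducibly collapses after pretreatment.

Persistent labeling is ambiguous when a weak, reversible parent can be outcompeted by the probe or share its pocket. Saturation curves and structural or functional evidence must then help rank the sites. In this enzyme, the parent cannot leave, and no room remains beside it. Unchanged labeling therefore arises outside the cavity, and the analyst can proceed with the protected peptides alone.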